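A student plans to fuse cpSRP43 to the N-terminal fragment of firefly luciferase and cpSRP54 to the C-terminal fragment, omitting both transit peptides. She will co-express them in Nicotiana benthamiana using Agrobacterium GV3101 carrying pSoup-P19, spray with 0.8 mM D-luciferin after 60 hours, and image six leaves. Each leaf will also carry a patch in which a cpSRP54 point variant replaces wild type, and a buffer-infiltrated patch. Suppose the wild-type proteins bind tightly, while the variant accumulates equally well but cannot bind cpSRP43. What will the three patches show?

Without transit peptides, both fusions remain in the cytosol, where they can meet and where ATP is available for the luciferase reaction. Tight binding between cpSRP43 and cpSRP54 holds the two luciferase fragments together and restores activity. P19 suppresses silencing, so expression should be strong at 60 hours.

Could such strong expression produce light without binding? The standard firefly fragments have little affinity for each other and, unlike split fluorescent proteins, do not lock together after chance encounters. Spontaneous assembly or nonspecific sticking therefore usually gives only a faint background. The variant patch also measures that background directly, since it contains the same fragments at the same abundance on the same leaf. The buffer patch contains no luciferase at all.

Although absolute brightness will vary among the six leaves, the ranking should be consistent. The wild-type patch will glow strongly, the variant patch will be dark or only faintly luminescent, and the buffer patch will show no signal above the imaging background.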